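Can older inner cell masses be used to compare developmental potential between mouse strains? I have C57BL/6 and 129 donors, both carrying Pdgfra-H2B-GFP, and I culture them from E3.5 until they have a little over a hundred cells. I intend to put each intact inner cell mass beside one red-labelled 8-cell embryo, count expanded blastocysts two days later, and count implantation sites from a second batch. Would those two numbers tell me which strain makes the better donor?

**Best answer:** A quick count would score doomed embryos as successes and could rank your strains by how their inner cell masses happened to land. Donors this old have epiblast on one side and primitive endoderm on the other. If the endoderm starts out facing the medium, it keeps that outer position, leaving a gap in the trophectoderm that the donor cannot fill. Such an embryo may expand and implant, but it will not be carried to term.

The essential control is to **attach every donor by its endoderm side**. Blastomeres touching that layer can surround it. Mature trophectoderm probably cannot crawl over another polarised epithelium, although that explanation has not been demonstrated.

Treat both strains identically:

1. Isolate the inner cell masses by immunosurgery and view them on a fluorescence stereomicroscope. The strains may develop at different speeds, so record whether GFP-positive cells have formed a layer, and orient all those that have.
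2. Put a donor and a zona-free host into M2 containing phytohaemagglutinin at 300 µg/ml, without letting them touch.
3. Swing the fluorescent layer round to the blastomeres, so that the epiblast is furthest from them, and push gently until the pair holds.
4. Wash in M2, give each pair its own KSOM drop under oil, and check that the donor has not slipped round.
5. At 48 hours, score green endoderm on the exterior as a failure. Use CDX2 staining on an initial batch to verify that trophectoderm is continuous and all donor cells lie within it.
6. For the transfer batch, use the oviducts of day-one pseudopregnant females at roughly 24 hours, and compare chimaeric births instead of implantation sites.

Keep your present donor culture, because freshly flushed E4.5 embryos have not been tested this way. Evidence across strains is also thin, so confirm enclosure in each before interpreting a difference.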